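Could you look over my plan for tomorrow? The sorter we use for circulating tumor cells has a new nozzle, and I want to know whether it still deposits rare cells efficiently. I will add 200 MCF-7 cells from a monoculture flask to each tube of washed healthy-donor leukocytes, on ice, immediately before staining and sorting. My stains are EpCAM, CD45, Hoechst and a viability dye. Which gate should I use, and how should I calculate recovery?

Use the ordinary gate of live, nucleated, EpCAM-positive, CD45-negative singlets.

That gate can lose tumor cells in patient blood, where some carry CD45, possibly acquired from leukocyte vesicles over hours. Such samples call for a lineage cocktail and separate verification of lineage-positive candidates. Your cells grew alone and meet washed leukocytes only briefly in the cold, so they have no meaningful opportunity for that uptake.

1. Set the boundaries with fluorescence-minus-one controls and fully stained, unspiked leukocytes.
2. Count replicate aliquots of the spike under a microscope, since the delivered number will vary around 200.
3. Sort three spiked tubes and one unspiked tube into separate imaging wells, keeping the samples cold.
4. Count the deposited cells. Percent recovery is 100 × (cells recovered − cells in the unspiked well) / cells added.

Compare the answer with your records for the old nozzle. If the sorter logs many more cells than reach the well, check drop delay and stream alignment. Record the result as instrument recovery, because it does not establish recovery from patients.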